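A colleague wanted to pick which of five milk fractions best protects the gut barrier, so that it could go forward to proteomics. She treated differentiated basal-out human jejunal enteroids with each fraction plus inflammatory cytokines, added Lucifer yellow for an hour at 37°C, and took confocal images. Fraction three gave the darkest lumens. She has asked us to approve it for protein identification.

The choice should wait, because she may have selected the least protective fraction. These enteroids can pump Lucifer yellow into their lumens, probably through apical BCRP, and sound junctions trap it there. Darkness could therefore mean leakage or weak transport.

She should rank the fractions again by retention, including untreated and cytokine-only controls. After loading with 100 µM dye for about 30 minutes at 37°C, she should follow roughly 40 enteroids per condition for 90 minutes in calcium-containing medium. With R as luminal intensity divided by adjacent bath intensity, retention is R(t)/R(0), timed from the end of loading. She should then add EDTA in excess of the divalent cations and reimage after 30 minutes. Intact enteroids load, hold and then release the dye. The cutoff should separate untreated from EDTA-treated controls, and lumens that never load remain ambiguous.

Milk components might alter pumping, so a dye washout and a parallel loading with the BCRP inhibitor Ko143 are worthwhile. Evidence for accumulation is limited and other labs' results are mixed, so she should first confirm it in untreated wells.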